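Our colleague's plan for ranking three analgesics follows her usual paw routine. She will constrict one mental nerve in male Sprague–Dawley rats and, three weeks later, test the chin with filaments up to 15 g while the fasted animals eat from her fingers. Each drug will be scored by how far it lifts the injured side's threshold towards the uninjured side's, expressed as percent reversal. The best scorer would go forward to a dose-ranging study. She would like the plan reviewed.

The score assumes that the gap between sides comes from a fall on the injured side. In this preparation the injured side's threshold stays stable, while the uninjured side's rises to about twice as high by three weeks. A drug scoring full reversal would therefore have pushed the injured side far above its preoperative level, which simple sedation might also do. The ranking could promote the wrong compound.

Her filaments add a second problem. Chin thresholds in feeding rats lie near or above 15 g, so many readings would sit at the ceiling before dosing.

She should use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, add shams, take three preoperative baselines and retest blind every few days. Each side should be plotted against its own baseline and shams. Percent reversal requires a fall on the injured side, with that side's baseline as the target.

She should expect no such fall. Although that would not prove normal sensation, it leaves no measured drop to reverse. She should then abandon the reversal score and choose the lead drug using an assay in which injured animals demonstrably become hypersensitive.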